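An outline can be produced by more than one kind of object. In bird tissue, small stages of the parasite Leucocytozoon can crowd a blood vessel until the mass resembles one giant encapsulated stage. Staining the wall for smooth muscle helps to expose the vessel. Wherever shape alone decides identity, the expected structure is reported too often.

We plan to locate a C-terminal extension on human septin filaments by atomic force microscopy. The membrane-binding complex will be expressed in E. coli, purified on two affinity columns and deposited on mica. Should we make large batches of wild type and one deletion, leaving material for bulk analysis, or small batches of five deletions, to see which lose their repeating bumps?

Both designs name a bump from its contour, which attached material could equally supply. The extension corresponds to the giant parasite, and bacterial lipid held by it to the packed vessel. Extra deletions might narrow down a lipid-binding site while we believed we were viewing protein.

Yeast septins apparently keep E. coli lipid through detergent lysis, high salt and two affinity columns, displaying it as periodic clusters. For human septins this is a suspicion, but a deletion removes domain and cargo together, so choose the large batches. Extract each, and a buffer blank, with chloroform and methanol. Use thin-layer chromatography to look for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin. Favour protein if sensitive assays are negative and the bumps have a fixed volume near 1.2 nm³ per kDa of extension, allowing for tip broadening.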